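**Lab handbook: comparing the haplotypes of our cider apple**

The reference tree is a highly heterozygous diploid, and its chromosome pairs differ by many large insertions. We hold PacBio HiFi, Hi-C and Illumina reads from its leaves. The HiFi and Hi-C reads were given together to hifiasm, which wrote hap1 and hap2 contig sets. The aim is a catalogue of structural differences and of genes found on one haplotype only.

Use hap1 and hap2 as they stand, with the usual quality checks. Sequence can be lost when FALCON-Phase places haplotigs on primary contigs and keeps only their aligned spans, because haplotype-specific ends get cut off. Our contigs came from hifiasm, which phases directly in the assembly graph. They never passed through that placement and mincing, so there is no script to edit.

1. Convert both contig sets to FASTA and compare their lengths with the expected haploid size. A strong imbalance can mean that both copies of some regions went into one set.

2. Build a k-mer database from the Illumina reads and run Merqury on the two sets together. Missing k-mers at half the homozygous depth reveal heterozygous sequence that was not assembled, which can happen with any assembler.

3. Inspect duplicated k-mers and BUSCO genes in each set separately. Apple retains many genes from an ancient genome duplication, so check read depth before treating a duplicate as an error. Purge only where the evidence supports it.

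4. Scaffold each haplotype with the Hi-C reads and review the contact maps. Misjoins would otherwise enter the catalogue as inversions or translocations.

5. Annotate both haplotypes with the same pipeline and evidence, so that differences in gene content do not simply reflect different settings.

6. Align hap2 directly to hap1 and call structural variants. Both sets come from paths through the graph, so they are the right inputs for this comparison.

7. Search for each apparently missing gene in the other haplotype's full sequence, including unscaffolded contigs. Then look for about half the normal read depth over the gene and for HiFi reads spanning the breakpoints. A contig break can imitate a deletion.

8. Report the confirmed differences with the completeness figures, and list candidates beside gaps as unresolved, because the assembly cannot settle them.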